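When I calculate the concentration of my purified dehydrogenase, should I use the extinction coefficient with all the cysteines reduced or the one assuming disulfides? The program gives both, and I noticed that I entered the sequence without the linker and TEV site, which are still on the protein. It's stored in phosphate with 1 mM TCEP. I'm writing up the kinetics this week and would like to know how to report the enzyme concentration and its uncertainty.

Use the reduced value, since TCEP should keep the cysteines reduced. Each disulfide adds only 125 M⁻¹ cm⁻¹, so the difference is usually under 1%.

Do recalculate the coefficient and molecular weight for the complete construct. The standard TEV site contains a tyrosine, adding 1,490 M⁻¹ cm⁻¹, about 4% on a coefficient of 40,000. You can simply rescale your existing concentrations and kcat values.

Report the mean and SD of three independent dilutions, blanked against storage buffer, stating the coefficient and that concentrations refer to subunits. Allow roughly 5% additional uncertainty for the predicted coefficient (10% or more without tryptophan), and propagate both errors into kcat and kcat/Km. If A260/A280 is well above 0.6, suspect bound NAD(P)H or nucleic acid inflating the reading, and cross-check by Bradford.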